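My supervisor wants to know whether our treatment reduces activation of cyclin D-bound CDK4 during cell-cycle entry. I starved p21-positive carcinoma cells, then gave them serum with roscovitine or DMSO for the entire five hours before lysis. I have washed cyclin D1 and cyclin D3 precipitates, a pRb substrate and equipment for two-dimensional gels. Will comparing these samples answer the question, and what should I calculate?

Go ahead with the cyclin precipitates and interpret them in the normal way. Assay part of each on the pRb substrate, subtract background, and divide by the CDK4 recovered. Resolve the rest on two-dimensional gels and calculate the most acidic, T172-phosphorylated form as a proportion of total CDK4. Compare roscovitine with DMSO for each cyclin in independent experiments, and include the recovery data.

Extra pull-downs would matter if you had treated the cells with palbociclib. That CDK4 inhibitor seems to leave active complexes free of p21 and should be lost during washing. Cyclin precipitates can then retain phosphorylation and activity despite decreases in p21 precipitates and cellular phospho-pRb.

You used roscovitine throughout stimulation in cells that express p21. Sustained CDK2 inhibition under these conditions reduces T172 phosphorylation of cyclin-bound CDK4, and that deficit survives washing. A lower phosphorylated fraction with lower activity therefore means reduced activation. Attribute it to roscovitine treatment, since the compound also inhibits kinases other than CDK2.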